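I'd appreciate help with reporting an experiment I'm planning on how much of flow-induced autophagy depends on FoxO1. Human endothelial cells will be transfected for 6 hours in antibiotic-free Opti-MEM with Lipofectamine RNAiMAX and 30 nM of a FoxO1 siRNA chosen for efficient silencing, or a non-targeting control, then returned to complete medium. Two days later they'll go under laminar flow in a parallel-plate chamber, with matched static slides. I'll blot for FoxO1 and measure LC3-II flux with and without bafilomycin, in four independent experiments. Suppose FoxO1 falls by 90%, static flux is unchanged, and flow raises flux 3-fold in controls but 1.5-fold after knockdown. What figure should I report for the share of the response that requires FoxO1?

I'd start by defining the response as the increase above static flux. Since the baseline is unchanged, I can set it to 1 in both groups. Flow then adds 2 units in controls and 0.5 after knockdown, so 1.5 of the 2 units are lost. Comparing 1.5 directly with 3 would give 50%, but that counts basal autophagy as part of the response.

Next I wonder whether the siRNA could be acting through other transcripts. Seed-mediated silencing is plausible at 30 nM, and a non-targeting control has a different seed, so it doesn't exclude this. To overturn the reading, though, those usually modest effects would have to remove much of the flow response while sparing basal flux. The unchanged static flux argues against general damage to the autophagy machinery, although it can't exclude a hit on flow sensing. With FoxO1 strongly depleted and already known to regulate autophagy genes, I think an on-target effect is much likelier. An independent siRNA or a resistant rescue construct would be the way to secure that attribution.

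I also consider the remaining 10% of FoxO1. If the response scaled linearly with protein, correcting for it would give roughly 83%, which tells much the same story. Transcription factors needn't behave linearly, so I wouldn't apply that correction or call the remaining response FoxO1-independent.

I'd report about 75%, calculated as (3 − 1.5)/(3 − 1), using the bafilomycin-dependent LC3-II accumulation as flux and giving an interval from your four experiments. My wording would be: "A single siRNA that depleted FoxO1 by 90% reduced the flow-induced increase in autophagic flux by about 75% without altering basal flux, indicating that most of the response depends on FoxO1 under these conditions."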